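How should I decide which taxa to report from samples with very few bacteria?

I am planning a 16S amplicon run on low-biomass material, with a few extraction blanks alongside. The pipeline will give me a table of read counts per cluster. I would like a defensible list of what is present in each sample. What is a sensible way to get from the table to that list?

Best answer: Compare each taxon with the strongest contaminant in its own sample, provided your blanks support that. Simply removing taxa seen in blanks leaves many false positives, even with several blanks, because minor contaminants come and go between reactions.

Start by putting one blank extract into five separate PCRs. Expect most species to appear in just one. A few dominant contaminants often reach all five, and you need to see whether yours do.

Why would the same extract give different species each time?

The variation enters before or during the amplicon PCR. It does not come from indexing or sequencing, which is why dividing a finished PCR product hides it. The exact cause is unsettled. Molecules may be so rare that only some aliquots receive one, or amplification itself may be random.

If your replicates share a dominant contaminant, drop clusters under 50 reads and list the top five contaminants from every extraction control. For each sample, C is the abundance of whichever listed contaminant is highest there.

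- Keep taxa above C, even if controls contain a little of them.
- Call taxa from 0.2 × C to C likely, provided no blank contains them. Sporadic contaminants occasionally get to 0.8 × C.
- Leave out anything lower, however clean the blanks look.

You will lose some real taxa below about ten 16S copies per PCR, and you cannot resolve a real organism that is also a dominant contaminant.

The 0.2 works for clustered MiSeq reads but is not established across kits, for exact variants or for diverse communities. Express blank taxa as fractions of their replicate's top contaminant, and cut where sporadic ones start multiplying sharply. Test that on a diluted, staggered mock community, and recheck when lots change.

If the blanks share no dominant contaminant, or a sample has none from your list, measure load by qPCR. Accept taxa outright only at substantial load. At low load, replicate the PCR and keep only reproducible taxa that controls do not explain.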